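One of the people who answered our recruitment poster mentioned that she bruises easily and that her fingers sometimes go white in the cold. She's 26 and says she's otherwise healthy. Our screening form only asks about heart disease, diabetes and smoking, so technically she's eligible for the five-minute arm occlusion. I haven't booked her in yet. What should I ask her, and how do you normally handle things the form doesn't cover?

Hold off booking her until your study clinician has reviewed it. Both symptoms are common and usually benign, but white fingers suggest Raynaud's, which a cuff could provoke, and easy bruising occasionally reflects a bleeding disorder.

Ask whether the bruises are large, unexplained or new, and about nosebleeds, heavy periods, prolonged bleeding after dental work, and personal or family bleeding or clotting problems. For her fingers, ask whether the whitening is sharply edged, painful, numb or one-sided, when it began, and whether she's had fingertip sores, joint pain or rashes. Check medicines and supplements, especially aspirin, ibuprofen, anticoagulants, SSRIs, steroids, stimulants, beta blockers and migraine drugs.

Occasional small bruises and ordinary cold hands would probably be cleared, with a warning about cuff marks. I'd exclude her if it sounds like Raynaud's, which could also skew vascular data, or abnormal bleeding, and suggest she sees her GP without offering a diagnosis.

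For anything the form misses, pause, record what was said, refer it to the clinician or PI, and log the decision so that similar cases are treated alike. Then request an ethics amendment adding bleeding, clots, Raynaud's, sickle cell, arm surgery or lymphoedema, pregnancy, medication and an open question about other conditions.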